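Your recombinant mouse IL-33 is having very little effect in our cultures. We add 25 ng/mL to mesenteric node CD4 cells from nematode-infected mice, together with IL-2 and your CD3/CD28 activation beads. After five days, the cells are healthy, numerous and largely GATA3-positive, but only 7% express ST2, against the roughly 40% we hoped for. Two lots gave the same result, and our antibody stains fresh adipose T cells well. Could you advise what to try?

The likeliest explanation is that the beads are working against ST2 expression. Your Th2 cells were already primed by the infection and now need IL-33 with IL-2. CD3/CD28 stimulation expands GATA3-positive, ST2-negative cells and lowers both the frequency and number of ST2-positive cells, even with IL-33 present. Two lots behaving alike makes a faulty vial unlikely, and your adipose staining argues against an antibody problem.

We suggest leaving the beads out from the start. Plate fresh CD4 cells, ideally from about two weeks after infection, in uncoated wells at 0.5 million cells per mL in complete RPMI with 100 U/mL IL-2. Keep IL-33 at 25 ng/mL, which should be ample, and replenish the cytokines every two days. You don't need IL-4 or anti-IFN-γ. This works after Heligmosomoides polygyrus infection but is less certain with other nematodes, so compare beads with no beads, each with and without IL-33, and stain on days zero, five and seven. Record ST2-positive cell numbers as well as percentages to reveal overgrowth, and include Foxp3, since Tregs can express both GATA3 and ST2.

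For your current cultures, you can try removing the beads, washing, and replating at 0.5 to 1 million cells per mL with the same cytokines, optionally adding IL-7 at about 10 ng/mL. ST2 may not recover, so starting afresh is safer.

You may also be undercounting, because IL-33 can drive ST2 internalisation or interfere with some antibody clones. Wash a portion of your current cells and leave them overnight in IL-2 without IL-33 before staining. For a functional check, give rested, bead-free cells IL-7 with or without IL-33 for 24 hours and measure IL-5 or IL-13. A clear increase shows that the protein is active and responsive cells are present.

Should you need a greater yield, add IL-25 and TSLP together at 25 ng/mL each, as adding only one doesn't help. You can also start from magnetically enriched memory CD4 cells, but sorting for ST2 at the outset discards many cells that would become positive. Store the IL-33 in single-use aliquots with carrier protein, and add it fresh, since it oxidises and loses activity in medium. If it also fails on known responders, such as bone marrow mast cells, please send us both lot numbers and your reconstitution details.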